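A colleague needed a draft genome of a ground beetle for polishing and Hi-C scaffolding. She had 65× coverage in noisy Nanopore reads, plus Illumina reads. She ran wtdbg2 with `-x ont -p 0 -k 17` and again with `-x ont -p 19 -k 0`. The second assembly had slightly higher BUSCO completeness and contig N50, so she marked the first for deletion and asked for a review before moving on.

Keep both for now. One run used ordinary k-mers and the other used homopolymer-compressed k-mers, which probably detect different read overlaps. They can recover different genes and break in different places, so a merge may beat both. Her totals cannot reveal this.

She should compare identifiers in identically configured BUSCO runs and count the genes complete only in the weaker assembly. That count, divided by the number searched, is a rough ceiling on the completeness gain. She should also align the drafts to look for contigs spanning each other's breaks. If the weaker adds neither genes nor joins, her choice stands.

Otherwise, she should run quickmerge with the more complete draft as query, `-ml 10000`, and `-l` near the other draft's N50. The evidence for merging comes from one genome, so she must compare all three assemblies at the same polishing stage. The merge earns its place if completeness and contiguity rise without appreciable extra duplication or implausible size. N50 alone also rewards false joins. Polishing, haplotig purging and scaffolding follow.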